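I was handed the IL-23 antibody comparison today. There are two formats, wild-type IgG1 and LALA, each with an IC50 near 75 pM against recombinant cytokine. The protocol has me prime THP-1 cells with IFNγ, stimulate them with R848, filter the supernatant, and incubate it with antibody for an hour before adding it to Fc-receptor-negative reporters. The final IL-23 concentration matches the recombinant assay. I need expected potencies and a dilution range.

The supernatant is filtered and premixed, so no producer ever sits beside a reporter. If CD64-positive cells were secreting into those wells, I would allow about a tenfold higher IC50 for LALA, with anchoring keeping wild type near baseline. Here both antibodies get a head start on a fixed pool of cytokine, and neither has anything to anchor to. I will expect about 75 pM for both, run ten threefold dilutions from 10 nM, and fit the usual four-parameter curves.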